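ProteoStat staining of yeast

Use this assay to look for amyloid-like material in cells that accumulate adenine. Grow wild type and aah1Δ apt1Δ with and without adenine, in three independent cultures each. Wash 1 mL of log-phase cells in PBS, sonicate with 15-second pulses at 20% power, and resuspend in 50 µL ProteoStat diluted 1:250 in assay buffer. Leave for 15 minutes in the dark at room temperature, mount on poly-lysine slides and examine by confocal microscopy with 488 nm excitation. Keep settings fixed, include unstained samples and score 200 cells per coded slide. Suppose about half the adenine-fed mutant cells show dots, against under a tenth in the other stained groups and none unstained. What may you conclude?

ProteoStat brightens when binding restricts its internal rotation, as happens on amyloid-like assemblies. The absence of dots in unstained cells excludes autofluorescence at these settings.

Stained material on the cell surface could also look punctate. To explain the result, however, it would have to affect over five times as many cells in just one group. Fed wild type shares the medium, unfed mutant shares the genotype, and all are washed and sonicated alike. Confocal sections can also distinguish the rim from the interior of a cell roughly 5 µm wide. Surface deposits may contribute to the background but are unlikely to explain the excess.

Adenine-stressed cells might also admit more dye. Greater entry alone would tend to brighten cells generally, and damage would need to affect roughly an extra 40% of them. That is unlikely for walled, log-phase cells after brief, low-power sonication.

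The result supports the conclusion that adenine feeding causes ProteoStat-positive, amyloid-like material to accumulate in the mutant, with dots in about half its cells against under a tenth of controls. The dye does not identify composition, so whether the dots consist of adenine, protein or both remains a separate question.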